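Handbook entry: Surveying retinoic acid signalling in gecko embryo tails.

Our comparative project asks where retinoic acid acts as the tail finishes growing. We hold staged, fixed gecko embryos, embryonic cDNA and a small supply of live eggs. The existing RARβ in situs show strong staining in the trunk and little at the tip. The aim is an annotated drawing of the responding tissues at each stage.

An in situ signal arises when retinoic acid activates receptors at a gene's response elements and the cell accumulates enough transcript to stain. It therefore depends on both the signal and that gene's responsiveness in that cell. In the late chick tailbud, RARβ is faint despite active signalling, which Crabp2 reveals. Their elements differ (DR5 and DR1/DR2 respectively), although this is not proven to be the cause. Our trunk staining consequently cannot vouch for the tip.

1. Make an antisense gecko Crabp2 probe to run beside RARβ, confirming that it is not Crabp1. A second target may catch what the first misses, though its elements may differ between species.
2. Stain stage-matched siblings for Raldh2 and Cyp26a. Synthesis without degradation makes a pale reporter suspect but does not prove activity. The mouse tailbud expresses Raldh2 yet appears not to produce retinoic acid.
3. Cut medial sagittal, lateral sagittal and transverse sections. Score mesoderm progenitors and the neural and notochord parts of the chordoneural hinge separately, because neighbours can differ.
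4. Culture matched tail tips for 24 hours with vehicle, RAR and RXR antagonists (5 µM), or disulfiram (1-10 µM). This is the decisive step, because it tests dependence on retinoic acid in the tissue being mapped. These are chick conditions, so check explant health and adjust them.
5. Give further tips 100 nM all-trans retinoic acid to test inducibility. If eggs are scarce, favour inhibition, since induction does not explain normal expression.
6. Develop treated and control specimens together, using several of each, because development time alters colour and individuals vary.
7. Draw the map from targets whose local staining falls under blockade. Mark other regions as undetermined, since both genes could have blind spots.

The chick evidence is qualitative and rests on small samples, so let the gecko controls decide. Never report staining as a concentration.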